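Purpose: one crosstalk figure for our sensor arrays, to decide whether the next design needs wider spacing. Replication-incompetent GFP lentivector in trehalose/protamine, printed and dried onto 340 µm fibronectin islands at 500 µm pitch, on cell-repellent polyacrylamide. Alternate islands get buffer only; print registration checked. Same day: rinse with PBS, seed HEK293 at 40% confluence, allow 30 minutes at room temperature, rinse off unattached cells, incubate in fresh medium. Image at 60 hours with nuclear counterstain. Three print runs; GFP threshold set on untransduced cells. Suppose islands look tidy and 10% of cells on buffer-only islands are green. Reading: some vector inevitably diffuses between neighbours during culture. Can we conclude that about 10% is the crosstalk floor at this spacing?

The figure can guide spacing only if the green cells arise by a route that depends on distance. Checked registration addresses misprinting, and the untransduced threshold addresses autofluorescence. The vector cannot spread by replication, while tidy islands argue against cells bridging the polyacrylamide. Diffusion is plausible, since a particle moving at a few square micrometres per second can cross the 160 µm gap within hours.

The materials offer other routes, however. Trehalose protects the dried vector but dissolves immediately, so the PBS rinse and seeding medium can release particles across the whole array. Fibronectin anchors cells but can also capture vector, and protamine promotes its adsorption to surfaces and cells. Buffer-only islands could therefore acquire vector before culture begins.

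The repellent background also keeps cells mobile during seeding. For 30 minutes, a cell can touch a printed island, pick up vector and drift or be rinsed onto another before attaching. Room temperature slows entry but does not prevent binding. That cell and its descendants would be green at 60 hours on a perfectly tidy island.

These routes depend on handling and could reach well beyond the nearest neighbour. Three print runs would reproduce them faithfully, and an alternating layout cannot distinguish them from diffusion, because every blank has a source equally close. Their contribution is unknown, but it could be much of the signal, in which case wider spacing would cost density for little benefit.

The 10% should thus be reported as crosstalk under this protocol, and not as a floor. The missing number is the green fraction at this same pitch without the washes. Any layout that shares them also shares their contribution, and a fall with distance would be ambiguous because dislodged material may settle close to its source. Omitting them is feasible, since the repellent background confines growth whether or not unattached cells are removed.

One could reasonably fear that an unwashed dish would hold more free vector and perform worse. First principles do not settle that, and the answer so far rests on what has been seen experimentally. On dried lentiviral arrays seeded with HEK293, the vector seems to remain mostly in place if undisturbed, whereas a rinse before plating or after attachment tends to increase contamination of other islands. The observation is narrow and unquantified, and why it happens has not been confirmed.

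The next run should therefore keep the 500 µm pitch and leave out both rinses. Add the suspension gently, wait 30 minutes at room temperature, and incubate in that medium until imaging. Include a conventionally rinsed dish from each print as the comparison, using the same GFP threshold. The unrinsed arrays will probably be cleaner, and theirs is the figure that should decide whether more space is needed.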